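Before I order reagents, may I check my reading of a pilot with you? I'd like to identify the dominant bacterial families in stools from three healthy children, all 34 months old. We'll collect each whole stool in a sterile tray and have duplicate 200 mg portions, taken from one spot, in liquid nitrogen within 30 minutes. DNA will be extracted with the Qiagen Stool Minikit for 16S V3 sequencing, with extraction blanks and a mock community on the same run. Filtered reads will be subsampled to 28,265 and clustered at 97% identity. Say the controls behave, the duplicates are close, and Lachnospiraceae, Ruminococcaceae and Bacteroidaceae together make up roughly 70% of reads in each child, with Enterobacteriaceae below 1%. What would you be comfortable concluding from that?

Freezing within 30 minutes leaves little time for the community to shift, and stool yields so much bacterial DNA that, with clean blanks, reagent contamination won't matter. At 28,265 reads, a family at 1% gets about 280, so depth is ample, and V3 clustered at 97% is adequate for family assignments.

I do pause over sampling one spot, since stool isn't uniform and neighbouring duplicates mainly show that your processing is repeatable. To mislead you, though, that spot would have to be dominated by families that are minor in the rest of the stool, and this would have to happen in the same direction in all three children. Variation within a stool shifts proportions and affects rare taxa, so it might swap first and second place, but it is very unlikely to create a 70% majority. The pattern also makes biological sense. By nearly three years, the gut community is usually fairly adult-like, with these anaerobes abundant and the Enterobacteriaceae of infancy much reduced.

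I'd report the percentages as shares of reads, as usual for 16S, and go ahead with the order. With those results, I'd be comfortable concluding that Lachnospiraceae, Ruminococcaceae and Bacteroidaceae together dominate the stool communities of these three children, and that Enterobacteriaceae are a minor component, as expected for healthy children of this age.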